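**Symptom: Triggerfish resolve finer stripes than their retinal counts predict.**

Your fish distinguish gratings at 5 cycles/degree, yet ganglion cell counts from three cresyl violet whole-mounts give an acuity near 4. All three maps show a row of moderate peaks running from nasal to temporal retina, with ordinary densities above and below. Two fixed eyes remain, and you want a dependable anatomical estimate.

Most people would first recount the peaks on a tighter grid. That cannot help if cells are unstained, and behaviour that outperforms anatomy suggests undercounting. Triggerfish vitreous can cling along the central meridian, weakening the stain enough to split a streak and hide perhaps half to two thirds of its peak. Three matching maps may simply share this fault.

Look at the slides again. Real gaps contain dark, well-separated cells. If the meridian is paler than the periphery, withhold both map and acuity, and do not quote the value as an upper limit.

Dissect a remaining eye, lifting away all the vitreous you can without scraping the cells, and inspect the centre and meridian again. No removal technique is established as best, so judge yours by the staining. Mount the retina ganglion side up, dry it overnight in formalin vapour, and stain it.

Once staining is even, count about 200 sites and resample the peak at half the grid size. Calculate acuity as √D/(2a), where D is peak cells/mm², a = arctan(1/f) in degrees, and f is 2.55 times the lens radius in millimetres.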